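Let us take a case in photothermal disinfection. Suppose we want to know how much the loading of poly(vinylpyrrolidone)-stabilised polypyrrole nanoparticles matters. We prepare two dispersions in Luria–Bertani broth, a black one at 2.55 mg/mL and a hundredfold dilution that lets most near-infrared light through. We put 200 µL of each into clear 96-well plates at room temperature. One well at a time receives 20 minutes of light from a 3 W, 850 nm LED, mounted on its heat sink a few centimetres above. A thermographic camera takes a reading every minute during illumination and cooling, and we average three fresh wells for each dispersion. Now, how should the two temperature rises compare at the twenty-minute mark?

The temperature rise depends on how much light each well absorbs and how quickly it loses heat. With only 200 µL, twenty minutes should bring both wells near a plateau, where the rise is roughly proportional to absorbed power.

Direct warming of the broth could obscure the comparison if it rivalled absorption by the particles. However, water absorbs only about 2 to 3% of 850 nm light over the roughly 6 mm depth, and the yellow components of LB and the clear plastic add little. The black dispersion absorbs nearly everything entering it. Waste heat from the LED mostly enters the heat sink and rises away from the plate. A shared background of roughly one to a few degrees is plausible, which could be an appreciable part of the dilute well's rise but should not erase the difference.

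The more important limit is that absorption saturates. A hundredfold increase in loading cannot give a hundredfold increase in heating once the well is opaque. As a rough illustration, if the dilute well absorbs 10 to 30% of the light and the black well nearly all of it, their absorbed powers differ only three- to tenfold. Background warming and greater evaporation from the hotter well will narrow the temperature ratio further.

The black dispersion should therefore be clearly hotter at twenty minutes, with a rise several times that of the dilution and far short of a hundredfold. Rough values would be a few degrees for the dilute well and ten to a few tens of degrees for the black one, depending strongly on how much of the LED's beam enters the well. A broth-only well would quantify the small background, but the comparison as planned should correctly show that loading matters.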